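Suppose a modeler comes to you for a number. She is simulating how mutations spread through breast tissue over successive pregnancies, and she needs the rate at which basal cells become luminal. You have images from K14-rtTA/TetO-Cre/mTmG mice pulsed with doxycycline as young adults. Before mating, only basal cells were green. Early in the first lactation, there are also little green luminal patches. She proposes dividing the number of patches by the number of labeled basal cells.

Think about what that division assumes. Every patch must have inherited its color from a cell labeled during the pulse. But this driver can turn on in luminal cells during pregnancy with no doxycycline at all, and that is the likeliest source of little scattered patches. Her model could end up sending mutations along a route that the cells never take.

Don't the virgin images protect us? No, they predate the event. Would a longer washout help? No, the drug isn't involved. And a cell needs Cre only briefly to stay green forever, so it can be K14-negative when you stain it.

What you need above all is a group of mothers with every transgene who have never received doxycycline. Match the parity and the day of lactation, and do this for each driver you use. The evidence for leak is slim and qualitative, and its mechanism is unsettled, so measure it in your own animals.

Next, count luminal clones per amount of epithelium, noting their sizes and the fraction of luminal cells labeled. Each mouse is one replicate. Take the induced mean and subtract the never-induced mean. There may be nothing left. Anything that is left could still descend from rare luminal cells labeled by the pulse.

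Then look beside each patch. Finding no green basal cell favors a luminal origin. Finding one means little if most basal cells are green anyway.

Finally, test any excess from the other direction. Label almost every luminal cell and ask whether unlabeled cells dilute them, keeping ducts and alveoli separate. In normal glands, expect the fraction to hold. If it drops, rule out growth of the luminal cells you missed.

Conversion can happen, after transplantation or luminal ablation for instance. But tell your modeler that these images supply no rate yet, and that her model must allow zero.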